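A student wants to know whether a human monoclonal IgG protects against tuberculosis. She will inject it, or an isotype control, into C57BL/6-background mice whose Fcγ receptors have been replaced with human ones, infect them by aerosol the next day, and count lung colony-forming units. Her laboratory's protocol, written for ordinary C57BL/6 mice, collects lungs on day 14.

**Should she keep day 14?**

No. Even untreated, humanized mice can carry fewer lung bacteria than wild-type mice at two weeks, catching up by four. Low control counts may leave little room to show protection.

**What schedule should she follow?**

She should dose one day before and ten days after infection, then harvest around day 21. This default rests on limited evidence, which an untreated time course in both strains can check.

**Will the mice react against human IgG by then?**

That is unlikely, because anti-human titers tend to rise only at four to five weeks.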